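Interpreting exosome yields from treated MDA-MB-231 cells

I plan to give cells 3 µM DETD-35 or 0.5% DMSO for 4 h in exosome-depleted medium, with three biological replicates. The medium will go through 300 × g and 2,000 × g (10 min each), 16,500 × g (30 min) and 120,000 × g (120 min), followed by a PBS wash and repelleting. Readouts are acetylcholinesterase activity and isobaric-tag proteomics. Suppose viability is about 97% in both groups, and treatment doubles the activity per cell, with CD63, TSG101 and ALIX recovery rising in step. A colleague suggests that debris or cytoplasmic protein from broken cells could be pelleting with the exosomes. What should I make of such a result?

If I imagine this conclusion proving wrong despite good controls, I would look first at cells the viability count never saw. Treated cells could have fragmented or detached, leaving a healthy-looking attached population. The 2,000 × g and 16,500 × g spins remove large debris, and the wash removes most soluble protein, but small membrane fragments could still reach the final pellet.

How much breakage would that take? A few percent of cells can contribute appreciably to such a small pellet, so background contamination is plausible. To explain the doubling, though, treatment must add as much signal as the entire control preparation, within four hours, while leaving viability unchanged. The fragments would also have to carry CD63, TSG101 and ALIX in about the same proportions to acetylcholinesterase as the control vesicles do. General lysis is unlikely to do all that, and it should also bring a disproportionate rise in ER, mitochondrial and nuclear proteins.

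I also wonder about acetylcholinesterase itself, which is not exosome-specific and can come from depleted serum. However, both groups receive the same medium, and serum background would not explain three vesicle markers rising in step. I am taking their recovery to be per cell, since equal-protein loading for isobaric tagging would largely hide a uniform increase in yield.

I would read this as DETD-35 roughly doubling the recovery of exosome-marker-bearing small vesicles from viable cells, most likely through increased release. Your colleague's contamination may be present at a low level, but it is unlikely to account for the difference. I'd include floating cells in the viability count and check the planned proteomics for calnexin, GM130, cytochrome c and histones, expecting no enrichment relative to the vesicle markers. I'd describe the material as exosome-enriched small extracellular vesicles, since pelleting does not establish endosomal origin.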